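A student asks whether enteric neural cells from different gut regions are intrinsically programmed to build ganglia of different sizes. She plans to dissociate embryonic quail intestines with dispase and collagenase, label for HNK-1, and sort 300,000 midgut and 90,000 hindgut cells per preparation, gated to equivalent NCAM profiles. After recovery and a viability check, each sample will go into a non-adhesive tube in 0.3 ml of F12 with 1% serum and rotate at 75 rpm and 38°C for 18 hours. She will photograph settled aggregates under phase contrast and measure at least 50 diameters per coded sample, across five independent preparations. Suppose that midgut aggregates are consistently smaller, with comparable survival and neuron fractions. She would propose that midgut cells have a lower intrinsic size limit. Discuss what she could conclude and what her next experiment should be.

Let's consider what sets aggregate size in a rotating tube. Cells collide, some stick, and shear pulls weakly attached cells away. Diameter can tell us about the cells themselves provided that both populations experience comparable collisions and medium.

Several alternatives are reasonably covered. Comparable survival argues against midgut aggregates being smaller through cell death, and similar neuron fractions argue against a different mixture of cell types. Enzymes can strip adhesion molecules, but shared processing, recovery and equivalent NCAM gating make unequal damage less likely. Volume and rotation speed match, so the imposed shear should too.

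Concentration does not match. We have one million midgut cells per milliliter against 300,000 hindgut cells, so region and density change together in every preparation. Could we dismiss that because of the direction of the result? More collisions would ordinarily favor larger aggregates, which makes smaller midgut aggregates encouraging for her idea. However, that argument assumes the cells behave like passive particles that stay equally sticky. Over 18 hours, neural cells compact, rearrange and change their surfaces. If clusters soon stop fusing, a dense suspension could form many small ones, while a sparse suspension forms fewer that keep collecting single cells. Crowding in only 1% serum could also alter growth or adhesion without killing anything. We therefore cannot be sure which way density pushes.

She can conclude that midgut cells made smaller aggregates under these conditions, but calling that an intrinsic limit risks mistaking a density effect for a regional one. I am confident the design leaves this open, although her hypothesis may well be right. Her next experiment should make one change: compare both regions at matched concentrations, say 30,000 and 90,000 cells per 0.3 ml, pooling guts as needed. If midgut diameters level off below hindgut diameters regardless of input, she has evidence for an intrinsic difference in aggregate size, and a plausible contributor to ganglion size in the gut.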